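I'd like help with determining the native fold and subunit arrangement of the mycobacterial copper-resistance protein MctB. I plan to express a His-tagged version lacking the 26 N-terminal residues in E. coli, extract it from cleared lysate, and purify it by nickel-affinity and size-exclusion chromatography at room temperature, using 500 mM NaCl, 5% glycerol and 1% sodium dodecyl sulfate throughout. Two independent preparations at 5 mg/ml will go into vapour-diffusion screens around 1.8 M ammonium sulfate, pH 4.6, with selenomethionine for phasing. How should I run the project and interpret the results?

Imagine that both preparations give a symmetrical size-exclusion peak, the crystals match, the selenium sites make sense and the model refines well, yet the structure is wrong. Those checks establish reproducibility and what is in the crystal. None can reveal a change imposed on every molecule at extraction, and that points to the SDS.

At 1%, roughly 35 mM, SDS is far above its critical micelle concentration, especially in 500 mM NaCl. It commonly separates subunits, disrupts tertiary packing and stabilizes non-native helices, and neither glycerol nor room temperature reliably prevents this. Some proteins resist it, notably many beta barrels, but you have no evidence that this construct does. A tidy peak could be a protein-micelle complex, and a nickel column can bind unfolded protein. High sulfate at pH 4.6 could then order partly refolded chains into an artificial assembly. This risk is large enough to decide the project.

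The truncation is a second concern. Removing the hydrophobic N-terminal segment may remove an anchor that orients or joins the subunits. The remaining domain could well fold alone, but its stoichiometry needs checking against full-length protein. Helpfully, if it is already in the cleared lysate, it may need no detergent.

As planned, I would expect either no useful crystals or a structure whose packing and subunit arrangement cannot be called native, even if some local folding survives. Purify it without SDS from the start, cold and near neutral pH, using a mild detergent such as dodecyl maltoside only if needed. Check cooperative unfolding by circular dichroism, measure mass by SEC-MALS with any detergent contribution accounted for, and screen broadly before making selenomethionine protein. Then test the observed interfaces by crosslinking and mutation of full-length MctB in Mycobacterium smegmatis, using copper resistance as the functional readout. Treat any SDS-derived model as a detergent-bound state until it passes those tests.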